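Liposomes made from the saturated phospholipid DSPC, cholesterol and a charged lipid retain only about 2% of film-loaded calcitriol after extrusion and dialysis. With unsaturated DOPC in place of DSPC, they retain about 60%, with little change in size or zeta potential. This holds with both anionic DSPG and cationic DPTAP. Poorly loaded batches still have acceptable size and charge, so passing a DSPC batch on those measures and dosing by the drug added would deliver about fiftyfold less calcitriol than intended.

The choice of main phospholipid, rather than surface charge, accounts for the difference, but how it acts is unproven. Tightly packed DSPC chains might exclude calcitriol, or lipid and drug might be lost together, for example on the extrusion filter. DOPC improves recovery either way.

1. Use DOPC instead of DSPC by default when film-loading 150 µg calcitriol, added in ethanol, into about 3 mg of lipid containing cholesterol and DSPG or DPTAP. Hydrate, extrude and dialyse overnight with a 100 kDa cutoff against 400 mL of 10 mM phosphate buffer, pH 7.4. Expect nearly 40% of the drug to remain unrecovered.

2. Measure calcitriol in every batch. One workable method is reversed-phase chromatography with detection at 252 nm. Calculate percentage loading as 100 times the concentration after dialysis, divided by the concentration before extrusion.

3. Check whether the stock is usable by also measuring its lipid and calculating how much lipid and stock volume your highest calcitriol dose would require. If your cultures tolerate both, keep the batch. If not, remake it with DOPC, or assay the filter and dialysate for lost drug if you already use DOPC.

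4. Dose by measured calcitriol content, and include lipid-matched empty liposomes and free calcitriol as controls. Poor loading limits the dose you can reach, but at 1 µM calcitriol such batches still prime human dendritic cells to induce suppressive T cells, less strongly with DPTAP than with DSPG.

These percentages are unproven for other drugs, lipids, ratios or processes, so measure recovery whenever your preparation differs. It is also unproven that DOPC liposomes hold their calcitriol in storage or culture medium, or match the activity of DSPC liposomes at equal dose, so reassay stored stocks and confirm activity after switching. For new calcitriol liposomes of this kind, start with DOPC and dose by what you measure.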